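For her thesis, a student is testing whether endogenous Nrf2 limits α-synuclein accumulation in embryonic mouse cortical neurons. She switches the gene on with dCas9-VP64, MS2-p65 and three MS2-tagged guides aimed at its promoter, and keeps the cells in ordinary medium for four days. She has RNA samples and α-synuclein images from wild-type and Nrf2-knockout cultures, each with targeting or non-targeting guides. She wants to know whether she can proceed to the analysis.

**Question 1. When can an experiment on neuronal Nrf2 miss a real benefit?**

It can do so when the activating chemical also stresses the cells. After de-repression with trichostatin A, tBHQ can induce Nrf2 targets without lowering α-synuclein, possibly because oxidative stress promotes aggregation. Drug experiments therefore need activators compared by neuronal Jun induction at equal Nrf2 activation.

**Question 2. Does she need that comparison?**

She does not. Her guides drive the promoter directly, and no electrophilic drug was added, so there is no activator toxicity to separate from the pathway's effect. About four days is long enough for this approach to lower accumulation, and she can proceed.

**Question 3. How should she analyse the samples?**

She should confirm that targeting guides raise Nrf2, Hmox1 and Nqo1 mRNA in wild-type cells. She should then compare α-synuclein per neuron between targeting and non-targeting guides in each genotype, using independent cultures as replicates. A reduction that is lost in the knockout supports the straightforward reading that Nrf2 lowers protein burden in these cultures.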